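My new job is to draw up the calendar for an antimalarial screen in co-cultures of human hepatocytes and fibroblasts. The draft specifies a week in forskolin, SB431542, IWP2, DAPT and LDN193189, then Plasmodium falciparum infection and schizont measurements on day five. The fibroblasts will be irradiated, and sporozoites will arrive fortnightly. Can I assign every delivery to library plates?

Fibroblast overgrowth is the obvious fear, but irradiated cells will not keep dividing. What bothers me is committing months to a formula validated on something we will not be scoring. Several interventions applied at once can improve one property of a system and leave another unchanged or worse.

The validated property here is hepatocyte differentiation. In hepatocytes cultured alone, this formula supports schizonts poorly, probably worse than plain B27 medium, although three components help separately. With the cause unknown, I cannot tell whether fibroblasts would change that. If they do not, I could fill the calendar with plates too sparse to score.

So the first three deliveries go to choosing additives one by one on parasite results, since neither host condition nor ingredient performance forecasts the blend. Using serum-free Williams' E with B27, I will test no additive, IWP2 at 0.5 µM, SB431542 at 10 µM, DAPT at 5 µM, and the full formula, matching donor and sporozoite batch. The library gets the formula only if its schizonts outdo both the base and the strongest single compound.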